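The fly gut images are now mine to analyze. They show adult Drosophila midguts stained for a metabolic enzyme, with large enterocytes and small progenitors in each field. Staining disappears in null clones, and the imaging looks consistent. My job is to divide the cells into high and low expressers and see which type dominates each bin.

The clones reassure me about which cells are positive, but my bins assume that both types expose the epitope equally. If they don't, I could get the order backward in every fly. I can't tell that from these images.

So I'll co-stain fresh guts with an antibody from a different host, preferably targeting another region, then bin by each channel and cross-tabulate by cell type. I need the same trend from both, with comparatively little disagreement. If enterocytes switch bins, neither antibody wins by being brighter. I'd want the endogenously tagged enzyme before calling anything a low expresser.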